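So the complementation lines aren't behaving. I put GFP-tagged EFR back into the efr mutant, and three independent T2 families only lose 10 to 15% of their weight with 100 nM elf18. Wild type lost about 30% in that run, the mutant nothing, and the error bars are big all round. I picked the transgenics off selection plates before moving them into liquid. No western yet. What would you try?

I'd fix the assay before blaming the construct, starting by dropping the selection step. Seedlings coming off antibiotic or herbicide often grow slowly, leaving less growth for elf18 to inhibit, and your controls presumably escaped that stress. Your wild type is also weak, since 100 nM usually removes well over half the weight. With that narrow window and big errors, you can't distinguish partial from full rescue.

Germinate everything without selection and transfer matched seedlings on day four or five, one per well in 24-well plates with 1 mL of fresh MS plus 1% sucrose. Use fresh elf18 at 0, 100 nM and 1 µM, and weigh after 10 to 12 days. Allow about 24 T2 seedlings per treatment and genotype them for the transgene after weighing. With a single insertion, a quarter will be nulls, giving you a handy internal control.

The quickest check is leaf disc ROS with 100 nM elf18 on individual transgenics, beside wild type and efr. A normal burst means the fusion works and points to the growth assay. Run an anti-GFP western on the same plants, expecting a band around 150 kDa or higher because EFR is glycosylated. Heat samples at 65 to 70 °C, as boiling can aggregate membrane proteins, and enrich on GFP beads before believing a blank. Faint fluorescence alone means little with the native promoter.

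If ROS is weak and protein is scarce, low expression or silencing is the next likeliest cause. Screen another 10 to 20 independent lines by ROS and take the best single-locus ones to homozygous T3.

If protein is plentiful but ROS is weak, sequence the construct and check the tag position. EFR with C-terminal GFP is known to work, whereas a tag ahead of the signal peptide disrupts targeting. Transient expression in Nicotiana benthamiana, which lacks EFR, will show within three days whether it confers elf18-triggered ROS. Rebuild only if it fails there while untagged EFR works.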